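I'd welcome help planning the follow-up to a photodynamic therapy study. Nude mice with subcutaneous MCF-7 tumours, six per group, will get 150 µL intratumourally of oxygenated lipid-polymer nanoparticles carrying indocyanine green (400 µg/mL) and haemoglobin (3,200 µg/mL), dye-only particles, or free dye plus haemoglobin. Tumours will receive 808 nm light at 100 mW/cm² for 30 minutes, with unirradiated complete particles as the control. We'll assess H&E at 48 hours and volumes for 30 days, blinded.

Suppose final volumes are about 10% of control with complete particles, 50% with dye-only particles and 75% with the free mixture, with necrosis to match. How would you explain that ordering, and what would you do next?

If your interpretation later proved wrong, heating would be the first place to look, because an unirradiated control cannot reveal it. Light alone is a weak candidate. Tissue absorbs little at 808 nm, 100 mW/cm² is mild, and all three treated groups receive the same exposure. The free mixture's 25% reduction roughly caps that contribution, and it cannot explain the ordering. Absorption by the dye could add several degrees, as a rough estimate, but necrosis from heat alone would require sustained temperatures around 43°C or above. From a superficial tumour's starting point in the low to mid thirties, that is unlikely to dominate.

The less visible step is attributing haemoglobin's benefit entirely to its oxygen cargo. Your 480 µg carries about 30 nmol of oxygen, comparable to that dissolved in the injection itself and roughly a minute's respiration for a small tumour. Being next to the dye could make it useful for an early burst, but one load cannot supply thirty minutes. Haemoglobin might also reload, alter dye retention or form oxidizing ferryl species that amplify damage. This leaves its benefit intact while making the precise mechanism a question for the follow-up.

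I would read the ordering as light-dependent, most likely photodynamic, killing that improves with encapsulation and again with co-packaged haemoglobin. Free dye degrades and disperses readily and separates from haemoglobin. Particles protect and retain it, and complete particles put oxygen and haem chemistry beside the sensitizer.

Next, compare oxygenated particles with matched deoxygenated and methaemoglobin particles, first measuring singlet oxygen and killing under hypoxia, then taking the informative comparison into mice. Match dye absorbance, and record retention, tumour oxygenation and temperature during illumination. Compare a short exposure with the full thirty minutes, since an advantage from preloaded oxygen should arise early. Then follow regrowth beyond 30 days to see whether the response lasts.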